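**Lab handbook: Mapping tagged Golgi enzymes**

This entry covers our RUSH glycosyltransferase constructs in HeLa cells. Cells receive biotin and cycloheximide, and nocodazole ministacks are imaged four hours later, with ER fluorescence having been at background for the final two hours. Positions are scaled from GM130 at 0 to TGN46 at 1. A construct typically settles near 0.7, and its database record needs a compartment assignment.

1. Read the ER signal first. Intermediate positions can mislead while protein is still arriving, typically 25–40 minutes after release, because cis and trans-Golgi network pools can average to a trans-Golgi value. Here delivery ended hours before imaging, so use the ordinary measurement.

2. Calculate (construct position − GM130 position)/(TGN46 position − GM130 position) from the centres of mass along each stack's axis. This scaling makes stacks of different sizes comparable.

3. Compare the result with a trans-Golgi marker such as endogenous galactosyltransferase, since a coordinate needs a landmark. Findings on Golgi transport vary between laboratories, so check the marker's position in your own cells.

4. Look over the individual profiles as routine quality control. A single peak about as wide as the marker's is consistent with one main pool.

5. Record a matching construct as predominantly trans-Golgi, with the spread across cells. Further chasing, electron microscopy and cleavage assays are unnecessary for this assignment, because no incoming wave remains to pull the average backwards.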